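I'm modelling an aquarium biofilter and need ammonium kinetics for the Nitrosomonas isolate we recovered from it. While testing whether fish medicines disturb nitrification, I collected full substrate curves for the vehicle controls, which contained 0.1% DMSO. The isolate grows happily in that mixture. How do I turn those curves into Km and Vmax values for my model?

Collect solvent-free curves for the model first. Even with healthy growth, 0.1% DMSO can reduce apparent Km and Vmax by about a tenth to a third. Nitrosospira multiformis seems more susceptible than Nitrosomonas europaea, but evidence is limited and mixed, so test your isolate.

Divide four independent washed cultures between plain medium and 0.1% DMSO, and fit saturating curves separately. For each parameter, take logs of the paired ratios, calculate mean ± 3.18 × SD/2, and exponentiate. Your old curves qualify only if both 95% intervals fit within your model's tolerance.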